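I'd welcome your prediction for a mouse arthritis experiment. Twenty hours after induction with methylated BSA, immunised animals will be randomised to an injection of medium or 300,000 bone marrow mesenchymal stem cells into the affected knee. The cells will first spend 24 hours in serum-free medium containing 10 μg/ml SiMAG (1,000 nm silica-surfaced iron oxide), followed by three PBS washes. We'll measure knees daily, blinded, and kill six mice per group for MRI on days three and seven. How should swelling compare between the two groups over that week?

The first quantity I'd check is the iron load, since damaged cells might lose their effect. Assuming roughly 0.2 ml of medium and 20,000 cells per square centimetre, you offer about 100 pg of particles per cell, of which perhaps a few tens are taken up. That is around one per cent of cell mass, within the range these cells usually tolerate, and the silica-surfaced particles should dissolve slowly relative to your week. A day without serum will slow division but should kill few cells. Losing the benefit would require most cells to be disabled, which is unlikely. Slower division matters little, because they act mainly by releasing anti-inflammatory factors over the first few days.

The particles could also irritate the joint when released from dying cells. However, 300,000 cells carry only roughly 3 to 10 μg, and your washes remove most free material. That should be a small stimulus beside an established immune response to methylated BSA.

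Timing limits the size of the effect. Swelling typically peaks around one to two days after induction, so your cells arrive too late to prevent it, and controls will recover substantially on their own.

I expect similar swelling at injection, followed by a faster decline in the cell-treated knees. The difference should emerge within one to two days, probably amount to a few tenths of a millimetre at most, and be clearest around days two to four. By day seven, treated knees should remain somewhat less swollen, with the gap narrowing as controls recover.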